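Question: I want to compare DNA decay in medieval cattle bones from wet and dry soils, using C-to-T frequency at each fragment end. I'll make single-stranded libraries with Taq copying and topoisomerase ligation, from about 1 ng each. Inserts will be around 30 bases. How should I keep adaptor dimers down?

Best answer: Inserts that short rule out size selection, so you'll be tempted to digest dimers with your sample present. Digestion often reaches beyond its target. Protease used to open worm larvae for staining can blank out their nerves, probably by destroying antibody binding sites, while cilia still shine.

Here, uracil-DNA glycosylase and APE 1, aimed at a uracil in the adaptor, would also attack the uracils you are measuring, understating decay. Even after copying, this protocol loses its 3′ C-to-T rise, although yield, mapping and, for unknown reasons, 5′ damage look normal.

Use neither enzyme. Buy a short, HPLC-purified, 5′-phosphorylated first adaptor with an abasic dSpacer where the uracil would be, and amplify with a uracil-tolerant polymerase. This preserves both ends and suppresses dimers, though less well at very low input, so check a blank and a dilution series.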